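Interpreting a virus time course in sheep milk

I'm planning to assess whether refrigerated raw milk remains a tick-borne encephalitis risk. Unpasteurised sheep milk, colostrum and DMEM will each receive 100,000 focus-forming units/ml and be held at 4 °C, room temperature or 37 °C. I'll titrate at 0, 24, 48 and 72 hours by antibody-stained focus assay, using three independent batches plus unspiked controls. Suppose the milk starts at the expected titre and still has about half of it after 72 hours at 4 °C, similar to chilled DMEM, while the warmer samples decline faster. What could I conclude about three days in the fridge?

Let's start with the size of the loss. We go from 100,000 to about 50,000 focus-forming units/ml, a drop of 0.3 log. That suggests a half-life of roughly three days, although a twofold change is close to ordinary titration scatter. A useful inactivation step would remove several logs.

Could we be counting something other than surviving virus? Stained foci require infection of cells, so leftover RNA or inactive particles won't produce them, and the unspiked controls cover background staining. Milk might harm the cells or inhibit infection, but at this titre we dilute roughly a hundredfold or more before counting. Recovering the expected titre at time zero also argues against much interference, and the faster decline in warm samples shows that we can detect a loss.

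Could our spike overwhelm some antiviral component that would clear a smaller, natural load? The virus amounts to very roughly picograms to nanograms per millilitre, even allowing for noninfectious particles, against tens of milligrams each of fat and protein. Exhausting their activity is implausible, and the match to DMEM suggests that milk adds little inactivation in the cold. Antibodies from an infected ewe could lower infectivity, but we couldn't rely on them for protection.

We can therefore conclude that infectious virus largely survives three days at 4 °C in raw sheep milk, so refrigeration for that long does not make contaminated milk safe. We haven't measured the chance of infection from drinking it, which also depends on the natural load and amount consumed. Pasteurisation or boiling remains the appropriate control.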